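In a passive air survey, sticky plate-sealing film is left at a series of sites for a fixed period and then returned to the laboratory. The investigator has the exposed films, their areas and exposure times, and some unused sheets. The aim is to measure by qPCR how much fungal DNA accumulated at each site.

A Cq value arises at the end of a chain: spores stick, enter a tube, break open and yield DNA for amplification. Overall recovery is the product of the fractions surviving each link.

For an acetone or ethanol soak followed by evaporation, recovery = release × transfer × lysis × purification. Any factor near zero erases the result, and this route can indeed leave nothing that amplifies. Which link fails is unknown. Spores might remain attached, residue might be left behind, or dissolved glue might spoil purification.

Putting the film among the beads removes the first two factors and the solvent, leaving recovery = lysis × purification. Lysis requires access, so curl a 3 × 1 cm piece until only its edges touch. Purification calls for glue that stays intact, so choose Microseal 'B'. Bead-beat in 800 µL of PowerSoil Pro lysis buffer and purify normally.

Spiked-film copies divided by copies from the same spores pipetted directly should then approach one. Support for that figure is limited, so measure it with your own film and fungi.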